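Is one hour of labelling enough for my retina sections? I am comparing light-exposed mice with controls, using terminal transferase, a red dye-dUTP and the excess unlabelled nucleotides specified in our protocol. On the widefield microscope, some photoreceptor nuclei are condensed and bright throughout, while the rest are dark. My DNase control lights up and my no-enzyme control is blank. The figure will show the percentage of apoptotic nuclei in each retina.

Uniformly bright nuclei arise when apoptotic nucleases cut the genome into a huge number of fragments, each offering ends for the transferase to extend. Labelling only some of those ends is enough to make the whole nucleus stand out.

A short reaction rich in natural nucleotides becomes a concern when people count individual breaks by localization microscopy. The bulky dye nucleotide seems to be added slowly, so some tails stay dark and those breaks go uncounted. That job calls for about 12 hours at 37 °C with 50 µM dye-dUTP against 10 µM dNTPs.

You are scoring whole apoptotic nuclei, and some dark tails will not turn a positive nucleus negative. Your controls also behave properly, so keep your one-hour protocol.

Image all sections with the same settings, set one threshold using your controls, and score comparable regions blind to treatment. Divide positive photoreceptor nuclei by all counterstained photoreceptor nuclei and multiply by 100. Average the sections from each mouse, then compare the groups with the animal as your replicate.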